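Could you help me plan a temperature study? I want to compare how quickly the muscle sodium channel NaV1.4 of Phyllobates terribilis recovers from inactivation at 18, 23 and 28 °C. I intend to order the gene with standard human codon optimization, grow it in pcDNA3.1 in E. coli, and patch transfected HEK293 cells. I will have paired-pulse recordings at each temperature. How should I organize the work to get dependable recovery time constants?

Change the gene order first, because your time constants depend on an intact channel. In pcDNA3.1, this gene recombines in E. coli even after routine optimization. The cause is unsettled, but a version recoded to differ as much as possible from the original DNA is stable and functional. Sequence PCR products from cDNA directly, change every base you can while preserving the protein, confirm the translation, and order with automatic optimization off. Regrow clones at preparation scale, digest them and sequence them fully. Start your temperature series with a verified preparation.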